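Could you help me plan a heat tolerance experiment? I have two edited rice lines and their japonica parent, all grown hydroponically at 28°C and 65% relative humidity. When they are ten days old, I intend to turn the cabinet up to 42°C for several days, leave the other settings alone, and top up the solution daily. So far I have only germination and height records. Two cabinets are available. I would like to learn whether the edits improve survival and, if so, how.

Use your second cabinet to heat all three genotypes in nearly saturated air, alongside the 65% treatment. Topping up is necessary, but shoots can still die of dehydration when uptake lags behind transpiration for days. I would expect more survivors in the humid cabinet despite its weaker leaf cooling. With only your planned setting, you could not tell whether an edit conserves water or protects cells in another way.

Before starting, work out the air's vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), using Celsius temperature and percent humidity. Your unchanged humidity setting conceals a jump from 1.3 to 2.9 kPa.

Next, pilot exposures of around three and four days to find one that avoids total death or total survival. Run the full experiment three separate times with roughly 50 seedlings per genotype per cabinet, swapping cabinet assignments between runs. Count survivors after about ten days back at 28°C.

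Grow extra plants for three kinds of measurement. Collect tissue within the first half hour for heat shock protein induction. Measure stomatal conductance and density. Sample leaves at 0, 12, 24 and 36 hours at least, because water differences can take a day to emerge. Their relative water content is 100 × (fresh weight − dry weight)/(turgid weight − dry weight), with turgid weight taken after an overnight soak.

Record leaf and solution temperatures throughout. If the 65% plants lose more water and die more often without being hotter, drying is probably the deciding factor.

Then calculate each edit's advantage over the parent in each cabinet. An advantage that diminishes in humid air implicates water retention, while whatever remains suggests additional protection. Both can occur together.

My expectation rests on narrow evidence from one cultivar background with no leaf temperature data, so let your pilot establish the effect's size. Cooling may count for more in short shocks, at flowering or outdoors.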